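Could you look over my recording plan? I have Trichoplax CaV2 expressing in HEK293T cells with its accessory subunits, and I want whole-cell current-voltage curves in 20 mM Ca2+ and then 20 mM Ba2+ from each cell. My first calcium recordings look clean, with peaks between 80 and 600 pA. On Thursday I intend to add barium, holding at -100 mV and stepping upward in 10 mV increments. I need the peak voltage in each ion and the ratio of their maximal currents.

Make one change before Thursday: put a 50 ms prepulse to -200 mV immediately before every test step. Ba2+ currents through this channel shrink with successive pulses, even with 60 s rests at -100 mV, and your calcium recordings give no warning of it. An upward series would under-read its later steps, probably pulling the peak negative, and your ratio would depend on how many pulses the cell had received. The prepulse stops that decay.

1. Pick cells with roughly 100 pA of Ca2+ current. The current grows in barium, and voltage error grows with it.
2. Begin each sweep with a short baseline at -100 mV, followed by the 50 ms at -200 mV.
3. Go directly to the test voltage, covering -50 to +80 mV across sweeps. Try 200 ms steps and confirm that the current has time to peak.
4. Return to -100 mV for 30 s. Ordinary recovery from inactivation is also slow, so shorten this only if repeated responses stay constant.
5. Run the identical waveform in both ions, plot peak current against voltage, and divide the Ba2+ maximum by the Ca2+ maximum for each cell.

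Use your first cells to validate the protocol. Repeat a step to +10 mV with and without the prepulse in each solution, and plot amplitude against pulse number. The prepulse should level the barium series and leave calcium unchanged. Keep an eye on the leak, because -200 mV can stress the seal.

Expect peaks near 0 mV in barium and +20 mV in calcium, with the barium maximum about one and a half times the calcium one.

The mechanism is unknown, and these settings work without having been shown to be the best. If currents fall in both ions, or keep falling with the prepulse, look for another cause.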